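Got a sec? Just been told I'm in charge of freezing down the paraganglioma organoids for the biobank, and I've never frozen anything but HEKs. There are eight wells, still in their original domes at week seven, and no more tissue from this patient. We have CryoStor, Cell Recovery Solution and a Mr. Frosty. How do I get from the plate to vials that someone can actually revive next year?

Freeze them as small clusters in CryoStor CS10, in two batches on different days so that one mishap can't lose everything. Practise on expendable organoids first, and keep one or two wells growing until a test thaw succeeds, since recovery isn't assured.

Photograph each whole well, then feed gently by hand the day before. In the closely related pheochromocytoma, organoids can grow outside the dome while cells inside contract into a dense cluster that mimics one. Yours may differ, but freeze any such cluster in its own labelled vial, as its role is unknown.

Precoat tips and tubes with 1% BSA, because sticking causes major losses. Save the medium and rinse any outside organoids into the same tube. Add about 500 µL of cold Cell Recovery Solution per well, lift the domes with a wide-bore tip, and leave on ice for 30 to 60 minutes. Old domes can be stubborn, so repeat with fresh solution if gel remains.

Dilute with cold basal medium, add the saved medium and rinses, spin at 300 g for five minutes at 4°C, and wash once, checking wells and supernatants before discarding them. Gently pipette large clumps down to roughly 100 µm, avoiding single cells.

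Resuspend in cold CryoStor, pooling one or two wells per 500 µL vial, and make a small test vial. After ten minutes on ice, transfer to the Mr. Frosty, filled with isopropanol, and leave at minus 80°C overnight. Move to vapour-phase nitrogen the next day.

Test after a week, and file these instructions with the vials: thaw quickly at 37°C, dilute gradually, spin, and embed densely, with 10 µM Y-27632 for the first few days. Include your medium recipe and a note that recovery may take weeks.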